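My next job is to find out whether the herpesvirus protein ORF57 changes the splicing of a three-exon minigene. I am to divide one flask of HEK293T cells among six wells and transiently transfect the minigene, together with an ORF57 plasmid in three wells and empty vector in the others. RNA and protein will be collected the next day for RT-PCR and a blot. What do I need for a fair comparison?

These data will come from one population of cells, divided just before transfection, with all the ORF57 supplied by the plasmid I add. The wells share their history up to that point.

I would be more wary with a knockout and a selected control. Cas9-only clones of the infected B-cell line BCBL-1 make much less ORF57 on induction than their parental cells, so that comparison sets a little protein against none and could overlook targets that need more. Here nobody is picking a clone. There is no selected control that could have lost expression, and no separate parental line to consult.

I will keep total DNA equal across wells, confirm ORF57 on the blot and include reactions without reverse transcriptase to catch plasmid carryover. For each well I will calculate percent spliced-in as 100 × inclusion/(inclusion + exclusion), so that extra minigene RNA is not mistaken for altered splicing. After repeating the transfection on separate days, I will compare ORF57 directly with empty vector, as planned.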